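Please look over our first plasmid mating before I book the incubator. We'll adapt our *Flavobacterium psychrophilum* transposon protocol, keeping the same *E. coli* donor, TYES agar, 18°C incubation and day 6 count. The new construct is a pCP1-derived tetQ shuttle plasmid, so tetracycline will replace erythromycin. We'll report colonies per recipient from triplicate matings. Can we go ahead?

You're carrying a counting day over from one selection to another. Arrival on schedule identifies a colony only if unwanted ones can't arrive at the same time, and replicates will faithfully reproduce any that do.

Real erythromycin-selected mutants take 5–7 days, so day 6 will feel right. Unfortunately, tetracycline-TYES can produce hundreds of false-positive recipient colonies on days 6–7, even from a plasmid-free mating. No one has pinned down the cause. Your figure could greatly overstate transfer, or record transfer where there was none.

Change the marker first. Put aac(6′)-aph(2″) where the tetQ coding sequence is, leaving its expression signals, and use 10 µg/mL gentamicin. Start daily scoring early, since real colonies come in 3–4 days. An otherwise identical mating without plasmid should give none. Confirm restreaked colonies by extraction, and multiply your count by the fraction confirmed before reporting it.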